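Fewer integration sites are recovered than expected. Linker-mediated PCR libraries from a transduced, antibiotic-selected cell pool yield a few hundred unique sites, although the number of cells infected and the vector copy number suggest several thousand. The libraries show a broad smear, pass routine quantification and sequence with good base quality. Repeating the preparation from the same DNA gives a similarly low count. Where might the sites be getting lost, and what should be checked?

Most likely, either the pool holds fewer clones than you calculated or too few genomes reach the PCR. A smear and good base quality exclude neither.

First compare the sites in your two preparations.

- If they barely overlap, you are undersampling. A microgram is only about 150,000 diploid genomes, and often just a few percent of junctions are recovered. Check the DNA by Qubit, use fresh ligase buffer and annealed linker, and carry 2 to 4 µg of ligated DNA into parallel first-round PCRs.
- If they largely match, with many shear points or UMIs per site, the pool has probably narrowed during selection. Copy number would not reveal this, so test an earlier harvest or transduce again with more cells.
- Matching lists can also reflect systematic loss. Count reads and sites after each pipeline step, relax any minimum read threshold, and look for internal vector or plasmid reads consuming your depth. If you fragment with a restriction enzyme, try sonication.

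Subsample the reads too, since a site count that is still climbing means deeper sequencing may help.

If it remains unclear, prepare DNA from a freshly transduced, unselected pool alongside yours, harvesting after about a week to dilute unintegrated vector. Thousands of sites from that control would point to your pool rather than the method.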